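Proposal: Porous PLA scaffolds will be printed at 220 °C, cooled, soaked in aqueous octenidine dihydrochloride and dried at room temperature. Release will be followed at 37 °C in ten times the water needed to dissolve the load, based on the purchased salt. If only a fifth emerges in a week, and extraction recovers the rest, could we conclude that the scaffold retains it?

Review: The bath is sized from the starting material, which can mislead when processing changes how a compound dissolves. Octenidine dihydrochloride that passes through a nozzle at this temperature can become sparingly soluble, possibly by losing HCl, and low release into water then mimics retention.

That requires the drug itself to be heated. Here it is added after the scaffold has cooled, and it is dried without warming, so the purchased salt's solubility applies and the bath has ample capacity. The proposed result would support retention by the scaffold over that week. Proceed in water as written.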